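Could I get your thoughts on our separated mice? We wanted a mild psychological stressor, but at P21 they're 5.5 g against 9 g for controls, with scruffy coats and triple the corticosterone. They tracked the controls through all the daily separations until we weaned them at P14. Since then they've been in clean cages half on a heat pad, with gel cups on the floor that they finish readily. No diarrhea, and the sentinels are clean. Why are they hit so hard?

They are most likely malnourished on the gel. They grew normally until weaning, and since controls usually weigh around 6 to 7 g at P14, yours have probably lost weight since. At that age pups still depend on milk and manage hard pellets poorly. Check the gel's composition sheet first, because hydration gels supply almost no calories, and even recovery gels can be low in protein and fat and lack vitamins. Pups can empty the cups and still fail to grow, which could explain the corticosterone too.

In order of likelihood, I'd address these:

- The gel is the wrong kind, or it runs out. Make breeder chow soaked into mash their main food, in shallow floor dishes refreshed twice daily so some is always left. Any gel should be a nutritionally complete supplement. Keep water within easy reach.
- They are also cold, which burns the little they eat. Measure the floor over the pad, aiming for about 30 to 32 °C, and make sure it stays on overnight. Keep littermates together with plenty of nesting material and some of their old nest.
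- P14 is too early for your line. If food and warmth don't restore growth, wean at P17, as in the widely used separation and early weaning protocol.

Start feeding and call your vet today, because about 40% below controls with scruffy coats may already exceed your humane endpoints. Any pup that is cold, lethargic or dehydrated needs immediate attention, and may need warmed fluids or euthanasia. Record the new food as a treatment change and weigh them daily. Gains within 24 to 48 hours would largely confirm underfeeding, while pups that don't gain need examining, including their incisors.

I wouldn't interpret this cohort's corticosterone or later behavior as an effect of psychological stress alone, even if their weight catches up. Next time, put mash in the home cage from about P12 so they learn it with the dam, and pilot two or three litters with daily weights, aiming to stay within about 10% of controls. On mash the resting corticosterone rise may disappear altogether, so consider stress reactivity or behavior as your main outcome. A separated group weaned at P21 would show how much separation does by itself.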